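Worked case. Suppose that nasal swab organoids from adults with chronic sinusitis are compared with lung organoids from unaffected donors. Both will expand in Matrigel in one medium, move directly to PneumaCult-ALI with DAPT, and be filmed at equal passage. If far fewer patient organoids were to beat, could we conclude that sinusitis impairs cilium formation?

The groups differ in tissue as well as health. Identical handling is no guarantee of fairness when the outcome depends on a shape that only one tissue reliably adopts.

Lung organoids are hollow, while even healthy nasal organoids may remain solid and barely beat, probably because inward-pointing cilia are denied space. A culture effect could thus be attributed to disease, and the conclusion would be unsafe.

Use healthy nasal controls, and open lumens in both groups before differentiation. Allow four days in Advanced DMEM/F-12 with only 1% each of HEPES, GlutaMAX and penicillin/streptomycin, refreshed halfway. Confirm increased hollowing, then give complete PneumaCult-ALI with 10 µM DAPT for 6–10 days. Because reports of the benefit conflict, include directly switched wells to test it, and record both lumens and beating for every organoid.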